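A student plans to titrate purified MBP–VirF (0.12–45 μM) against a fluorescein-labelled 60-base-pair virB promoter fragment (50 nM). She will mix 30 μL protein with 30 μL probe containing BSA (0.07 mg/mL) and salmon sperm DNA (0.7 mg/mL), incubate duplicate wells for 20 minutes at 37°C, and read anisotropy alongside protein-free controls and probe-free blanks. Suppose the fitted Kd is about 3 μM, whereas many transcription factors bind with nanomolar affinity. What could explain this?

The 3 μM value is an apparent Kd, and the likeliest reason it is so high is competition from the salmon sperm DNA.

After mixing, the competitor is at 0.35 mg/mL, or roughly 0.5 mM in base pairs, several hundred times the amount in the probe. Even weak nonspecific binding will tie up much of the protein, so the free concentration is far below the added concentration used in the fit. Other possible contributors are a partly inactive preparation, interference from MBP, or a need to dimerise. VirF may also simply bind with modest affinity, as nanomolar binding is not universal.

Could 20 minutes be too short? Binding approaches equilibrium at a rate of kon[protein] + koff. Even with a slow association constant of 10⁴ M⁻¹ s⁻¹, 1 μM free protein gives a half-time of about a minute or less, so incubation time is an implausible explanation.

Repeating the titration with decreasing competitor would show how much of the apparent weakness is due to competition.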